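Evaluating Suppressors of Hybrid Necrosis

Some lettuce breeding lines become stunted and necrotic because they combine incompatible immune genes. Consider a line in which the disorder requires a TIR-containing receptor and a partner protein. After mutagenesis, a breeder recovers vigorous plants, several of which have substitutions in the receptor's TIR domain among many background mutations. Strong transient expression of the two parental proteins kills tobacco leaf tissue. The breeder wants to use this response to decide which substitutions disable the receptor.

The substitutions lie in the signaling domain, yet they would be judged in a complete, overexpressed protein pair. Under those conditions a damaged TIR domain can still support cell death, and a useful allele may be discarded. Whether abundance compensates for the defect or the intact complex signals differently is unresolved. The remedy is to assay the isolated domain as well.

First, identify a tagged wild-type TIR fragment that reliably kills tobacco tissue on its own. The approach requires such a fragment and applies only to substitutions within it. Build each change into both this fragment and the complete receptor.

Second, agroinfiltrate the fragments without any partner. Place the wild-type fragment and GFP alone on the same leaf, and read the response after roughly three days.

Third, coexpress each complete receptor with the incompatible partner. Omit the compatible form of the partner, which may dampen autoactivity. If a recognized effector is known, test it with the compatible partner in a separate mixture.

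Fourth, sample both formats for immunoblotting before the tissue collapses, so that poor accumulation is not mistaken for poor signaling.

Fifth, interpret the assays together. A normally accumulating variant is impaired if death is reproducibly reduced in either one. Loss in both is most convincing, but loss in the fragment alone is still a signaling defect. A variant becomes a candidate passenger mutation only when it is active in both.

Finally, check discordant variants and candidate passengers in lettuce. If the necrosis-causing partner allele is recessive, cross the suppressed line to a partner knockout and to a double knockout. Stunted, defense-expressing offspring from the first cross and healthy offspring from the second assign suppression to the receptor mutation. Experience with the two-format approach is narrow, and fragments may be sensitive to changes that plants tolerate, so a known neutral variant is a valuable control.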